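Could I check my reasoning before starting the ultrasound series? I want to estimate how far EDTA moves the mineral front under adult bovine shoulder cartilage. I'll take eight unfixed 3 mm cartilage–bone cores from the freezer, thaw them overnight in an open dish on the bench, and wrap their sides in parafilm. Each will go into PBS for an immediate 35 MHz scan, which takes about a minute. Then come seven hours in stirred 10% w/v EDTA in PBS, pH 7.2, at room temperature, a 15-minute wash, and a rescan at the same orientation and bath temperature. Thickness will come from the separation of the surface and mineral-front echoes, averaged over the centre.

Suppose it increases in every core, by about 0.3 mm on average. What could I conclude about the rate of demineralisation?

I'm thinking about what pulse-echo thickness measurement assumes. It is meant for fully hydrated cartilage, with a stable surface position and a sound speed of roughly 1,600 m/s. Extra echo separation means mineral retreat only if the overlying cartilage is in the same state at both scans.

Could seven hours of soaking swell unfixed cartilage? A little, but adult cartilage attached to bone is restrained by its collagen network. For a layer roughly 1–1.5 mm thick, I'd expect a few percent, or tens of micrometres. Explaining 0.3 mm would take 20–30%, so ordinary swelling of hydrated tissue is too small.

But these cores won't start hydrated. Cartilage is roughly three-quarters water, and a 3 mm core left overnight in an open dish will lose much of it and shrink substantially. A minute in PBS won't restore it, particularly with the sides wrapped, since rehydration takes tens of minutes or longer. Drier tissue also carries sound faster, making the baseline look thinner still. By the second scan it will have had over seven hours to recover. That could easily add 0.3 mm, in the same direction in every core, and matching temperature and orientation would not remove it.

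So I couldn't conclude anything quantitative about demineralisation. The apparent rate of about 43 µm per hour would probably be mostly rehydration, with an unknown contribution from real mineral loss. I'd thaw new cores submerged in PBS, refrigerated if overnight, then equilibrate them at bath temperature until successive scans agree. I'd also run wrapped PBS-only cores through the same schedule and continue the final wash until readings stabilise. The increase beyond those controls would estimate front movement over seven hours, ideally checked by micro-CT or an undecalcified section. A rate would need intermediate times, because diffusion-limited retreat needn't be linear.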